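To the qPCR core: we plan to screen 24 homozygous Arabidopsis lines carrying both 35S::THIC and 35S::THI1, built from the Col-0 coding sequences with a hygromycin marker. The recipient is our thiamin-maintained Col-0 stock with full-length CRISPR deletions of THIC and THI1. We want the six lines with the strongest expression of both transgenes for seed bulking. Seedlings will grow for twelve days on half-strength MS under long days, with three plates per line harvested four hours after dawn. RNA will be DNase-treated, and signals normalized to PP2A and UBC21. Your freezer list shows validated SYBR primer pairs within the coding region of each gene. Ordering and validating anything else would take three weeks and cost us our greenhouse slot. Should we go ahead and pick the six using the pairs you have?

The main way this ranking could mislead is if the primers counted something besides transgene RNA. Coding-region pairs cannot distinguish a Col-0 transgene from its native counterpart, and in a wild-type recipient that would matter, particularly for an abundant transcript such as THI1. Here, however, both native genes are deleted in full, so neither can supply a template. The constructs carry the Col-0 coding sequences, so the validated primers should match them. Transgene-specific pairs would measure the same molecules three weeks later.

Thiamin supplementation might seem a problem, since native THIC is regulated by a riboswitch. That element lies in the 3′ untranslated region, which a coding-sequence construct omits. The native promoters' daily rhythms are also irrelevant under 35S, and the fixed harvest time limits any remaining variation. Two reference genes and three plates per line are adequate for picking the top quarter of lines whose expression will probably vary widely with insertion site. Silencing in later generations is possible, but different primers would not predict it.

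That leaves DNA. Intronless transgenes give the same amplicon from genomic DNA as from cDNA, so carryover could flatter lines with many copies. DNase treatment addresses this, and traces are unlikely to compete with the transcript levels of a strong 35S line. Routine wells without reverse transcriptase, run in the same screen, are enough to confirm that it worked.

The screen should go ahead with the existing pairs, and confidence in that choice is high. Express each gene relative to its median across the lines, rank each line by the lower of its two values so that one strong transgene cannot hide a weak partner, and take the top six to the greenhouse.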